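A hasty look at yeast peroxisomes can suggest that a mutated transport motif does nothing, since cargo still arrives. But the reusable carrier, Pex7, is so plentiful that deliveries continue despite the fault. The defect appears when the carrier is cut to a level that wild type still tolerates.

The receptor US28 invites a similar error. Remove most of it and much of its signal persists, probably because a little nearly saturates the downstream machinery. Cells can signal strongly even when a western blot shows no receptor at all.

In both cases, a healthy output can rest on a small supply.

**Exercise**

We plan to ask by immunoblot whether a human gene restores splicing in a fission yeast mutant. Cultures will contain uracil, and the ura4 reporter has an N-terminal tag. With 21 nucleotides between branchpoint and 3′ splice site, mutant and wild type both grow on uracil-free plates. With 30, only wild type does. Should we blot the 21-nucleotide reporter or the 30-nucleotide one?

**Solution**

The attraction of the second option rests on an outcome that needs little product, and such outcomes can stay strong below the reach of a direct measurement. Growth corresponds to cargo delivery or signalling, and Ura4 to the carrier or receptor. At 30 nucleotides even wild type splices poorly, so complete rescue could leave a nearly blank lane and be scored as failure.

The remedies differ, however. Scarcity exposes the transport defect, and helps on our plates, but a blot needs more product.

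Start with 21 nucleotides for the blot, and reserve 30 for rescue of growth. First run 12, 16, 21 and 30 in wild type and the unrescued mutant. Confirm that the intermediate reporter gives a clear full-length band in wild type and a distinctly weaker one in the mutant. Then test the human gene against that gap, keeping the 12-nucleotide reporter alongside as a detection control.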